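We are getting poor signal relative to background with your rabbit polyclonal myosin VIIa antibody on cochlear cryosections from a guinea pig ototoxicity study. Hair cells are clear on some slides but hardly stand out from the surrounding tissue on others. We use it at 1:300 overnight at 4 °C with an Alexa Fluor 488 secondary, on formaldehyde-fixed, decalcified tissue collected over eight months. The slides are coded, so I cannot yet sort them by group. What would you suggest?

Variation in fixation, decalcification or storage over those eight months is the likeliest cause, since the antibody works on some slides. I would check the following, in order.

1. Compare slide quality with processing records, which a colleague can do without unblinding you. Prolonged fixation can mask the epitope. Try retrieval on spare sections in 10 mM citrate, pH 6, at 80 °C for 20 to 30 minutes, using adhesive slides.

2. Examine an unstained section from a poor specimen. Fixed cochlea often autofluoresces in green, and a far-red secondary usually helps considerably.

3. Run a control without primary. If it is brighter than the unstained section, use a highly cross-adsorbed secondary and block for an hour in 5 to 10% serum from its host with 0.3% Triton X-100. If background appears only with primary, compare 1:300, 1:600 and 1:1000.

4. Consider real injury, since ototoxic treatment can weaken myosin VIIa staining or remove hair cells. Bright vestibular or apical hair cells alongside faint basal ones in the same section would favor this.

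Run these tests on good and poor specimens together, then apply one protocol throughout. Keep the slides coded and retain the faint ones, because excluding them could remove your most damaged ears. If contrast stays poor, count with DAPI and a second marker such as parvalbumin.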